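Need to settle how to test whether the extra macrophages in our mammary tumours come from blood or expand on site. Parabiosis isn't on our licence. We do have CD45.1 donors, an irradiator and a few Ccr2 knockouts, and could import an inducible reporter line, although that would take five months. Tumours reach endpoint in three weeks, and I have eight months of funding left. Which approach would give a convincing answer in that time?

I'd make shielded CD45.1 chimeras and add a short EdU pulse. That takes about three months, leaving time for a repeat, whereas the imported line would leave little room for breeding or failure.

Assuming your hosts are CD45.2 C57BL/6 and the licence covers it, irradiate the hind legs with about 9 to 10 Gy, shielding the rest with lead, especially the gland you will implant. This spares its resident macrophages. Give around ten million donor marrow cells intravenously, wait six to eight weeks, confirm blood chimerism and implant, aiming for eight mice per group.

Harvest early and at endpoint, two hours after 50 mg/kg EdU. Divide the donor fraction of CD64+ MerTK+ tumour macrophages by that of Ly6C-high blood monocytes in the same mouse. A ratio near one indicates blood origin, while a low ratio with rising host cell numbers indicates resident expansion. Use the opposite gland as your baseline. EdU in donor macrophages will reveal whether recruits also divide on site, since both can happen.

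Keep the Ccr2 knockouts for supporting evidence, comparing macrophages per gram in size-matched tumours, because recruitment can bypass CCR2 and residents can compensate.

If shielding is impractical, use low-dose busulfan if permitted. Otherwise, transfer one to two million CD45.1 monocytes into tumour-bearing mice and look three days later, which demonstrates recruitment but not its share.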